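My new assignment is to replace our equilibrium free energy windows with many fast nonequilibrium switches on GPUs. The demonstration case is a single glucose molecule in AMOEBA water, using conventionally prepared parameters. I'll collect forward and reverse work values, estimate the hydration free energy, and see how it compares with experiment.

However well my switches converge, they will only reproduce the force field's answer. Conventional parameters carry hydroxyl oxygen quadrupoles trimmed to 0.6–0.7 for small alcohols. The weakened hydrogen bonds would put glucose about 4–6 kcal/mol above the usual, rather insecure, literature value, and I might blame my protocol.

Before collecting any work values, I'll check those quadrupoles against the gas-phase originals and reset every trimmed component to its full size. I'll label the file for dilute use, because this choice makes diffusion less realistic in crowded sugar solutions.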